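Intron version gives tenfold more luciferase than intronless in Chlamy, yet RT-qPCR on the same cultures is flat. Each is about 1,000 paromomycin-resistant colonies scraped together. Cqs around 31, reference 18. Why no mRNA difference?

My best bet is that most of your colonies don't express the transgene. Their RNA dilutes the transcript until background, such as leftover genomic DNA, hides the difference, while luciferase is sensitive enough to show it. More colonies won't help.

The fraction expressing varies widely between labs and constructs, so check yours by assaying about 160 colonies per construct in 96-well plates, normalised to chlorophyll. If roughly a third or fewer express, retest the top five of each and pool those for RNA, replicating with independent transformations. Report this as a comparison of top expressers, alongside the fraction positive and your pool activities.

Meanwhile, run your existing RNA with and without reverse transcriptase, alongside water and untransformed cDNA, and check the melt curves.

1. If the no-RT wells are within about three cycles of the samples, DNA is contributing substantially. Treat with DNase in solution and repurify, aiming for a gap of at least five cycles. A primer across the exon junction also helps, but won't exclude DNA from the intronless construct.
2. If water or untransformed cDNA also gives about 31, you have primer dimers, off-target product or contamination. Redesign for a wrong melt peak, and replace reagents for the correct one.
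3. If the controls are clean, poor reverse transcription of GC-rich RNA or truncated transcripts could be obscuring the difference. Use oligo(dT) with a thermostable enzyme at 50 to 55 °C and a short 3' amplicon identical in both constructs. Confirm that cDNA dilutions shift as expected.

If the signal stays marginal, enrich poly(A) RNA or try ddPCR, still with DNase. Introns usually do raise mRNA in Chlamy, so I would only consider better export or translation once a clean assay on expressing clones remains flat.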